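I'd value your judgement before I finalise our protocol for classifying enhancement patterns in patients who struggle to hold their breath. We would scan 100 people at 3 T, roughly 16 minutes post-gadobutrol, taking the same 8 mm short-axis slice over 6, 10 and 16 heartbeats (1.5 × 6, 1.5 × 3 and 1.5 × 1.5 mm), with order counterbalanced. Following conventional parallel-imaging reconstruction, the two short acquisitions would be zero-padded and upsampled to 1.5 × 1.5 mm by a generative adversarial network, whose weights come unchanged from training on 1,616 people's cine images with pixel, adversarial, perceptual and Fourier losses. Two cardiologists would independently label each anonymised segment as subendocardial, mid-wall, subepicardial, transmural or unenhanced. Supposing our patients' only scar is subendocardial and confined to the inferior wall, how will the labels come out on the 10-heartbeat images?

I start with what the network learned from. Cine images have bright blood, darker myocardium and sharp borders, and the network relies on local edges surviving in blurred form so that it can restore them. Late enhancement images are noisier and contain bright tissue within the wall, but they share those edges, and the degradation is the same loss of outer phase-encoding lines. At 10 heartbeats it is only twofold, in one direction, so the acquired data still carry the main contrast.

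Could it invent scar in healthy muscle? To change a label, it would need to create a coherent bright patch several millimetres across in nulled myocardium. Structure on that scale is already measured at 1.5 × 3 mm, the pixel and Fourier losses discourage departures from it, and cine training gives little incentive to add scar. Altered fine texture or an occasional sharpened artifact is plausible, but systematic false enhancement is unlikely.

The opposite error concerns me a little more. If phase encoding runs roughly anterior to posterior, the 3 mm dimension crosses the inferior wall, and a rim only 1–2 mm thick could merge with bright blood. Such rims are difficult even at full resolution. A more typical scar, roughly 3–5 mm deep in an 8–10 mm wall, should remain visible with dark muscle outside it. Calling it transmural would require losing most of that outer layer, while calling it mid-wall would require a new dark layer inside it. Neither is likely with this much blur.

I expect the affected inferior segments to be labelled predominantly subendocardial and the remaining segments unenhanced, in close agreement with well-held 16-heartbeat images. The few discrepancies should mostly be very thin scars called unenhanced, or borderline deep ones called transmural. The 10-heartbeat protocol is reasonable as planned.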